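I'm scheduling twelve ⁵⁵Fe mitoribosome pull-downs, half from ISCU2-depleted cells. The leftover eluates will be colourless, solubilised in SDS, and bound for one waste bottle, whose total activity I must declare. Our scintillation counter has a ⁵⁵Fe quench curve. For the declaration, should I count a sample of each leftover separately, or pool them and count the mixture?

Quenching is the usual worry, but your calibration covers it.

You are also using a broad perturbation, and those can shift a signal independently of the process it normally represents. Prolonged proteasome inhibition, for instance, can weaken an introduced protein's band because its messenger RNA falls, for unknown reasons. Similarly, ISCU2 depletion increases iron uptake and can raise pull-down counts while clusters disappear, probably because aggregated iron co-purifies. Findings vary between labs, so anyone inferring a cluster should check lysate and control-resin counts, and test specificity by depleting the ligating subunits.

That misleads only when counts are taken to mean clusters. Your declaration concerns all the ⁵⁵Fe, and any extra belongs in the total, whatever its chemical form. Pooling gives that answer with fewer vials. Mix thoroughly, count a measured aliquot, correct for counting efficiency, and scale to the full volume.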